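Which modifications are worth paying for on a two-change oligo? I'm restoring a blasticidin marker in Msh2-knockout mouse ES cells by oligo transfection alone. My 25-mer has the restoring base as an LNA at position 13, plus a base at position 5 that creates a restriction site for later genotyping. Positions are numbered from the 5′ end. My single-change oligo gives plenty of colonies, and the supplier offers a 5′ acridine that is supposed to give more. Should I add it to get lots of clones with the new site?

Spend the money on three internal phosphorothioates, at linkages 5–6, 6–7 and 7–8. Keep position 5 as normal DNA, keep your central LNA, and leave every other linkage alone.

Acridine can raise the colony count, but it hardly changes the share with your site, which will probably be around a tenth. Once the oligo has annealed, its first six to eight bases are apparently cut off by an unidentified endonuclease. That enzyme needs no free end, so neither acridine nor terminal phosphorothioates will stop it. The protection must start at the base you want to keep and run towards the selected edit. Done that way, the large majority of colonies should have the site. Shift the block to positions 8 through 11 and expect to lose about half, probably through the exposed bonds in between.

This is established for just one position at one locus, so try protected and plain versions together. Compare colonies per cell multiplied by the fraction with the site. Plate generously, since the extra mismatch lowers yield, and sequence about ten protected colonies.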